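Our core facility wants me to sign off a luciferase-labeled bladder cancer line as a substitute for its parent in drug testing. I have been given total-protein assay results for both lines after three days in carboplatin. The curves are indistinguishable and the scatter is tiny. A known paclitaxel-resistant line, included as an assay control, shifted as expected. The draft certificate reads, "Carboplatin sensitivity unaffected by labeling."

Would these plates have revealed a change? Possibly not, because carboplatin acts slowly, and arrested cells awaiting death probably stain much like survivors. A large difference could be missed very reproducibly. The paclitaxel control cannot certify the timing for carboplatin.

Before signing, I'll compare three-day and five-day exposures in three independent runs, seeded to keep untreated wells growing, and divide the labeled line's IC50 by the parent's at each. There is little evidence on how widely early readings mislead, so this is my check. The certificate will name the durations actually tested.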